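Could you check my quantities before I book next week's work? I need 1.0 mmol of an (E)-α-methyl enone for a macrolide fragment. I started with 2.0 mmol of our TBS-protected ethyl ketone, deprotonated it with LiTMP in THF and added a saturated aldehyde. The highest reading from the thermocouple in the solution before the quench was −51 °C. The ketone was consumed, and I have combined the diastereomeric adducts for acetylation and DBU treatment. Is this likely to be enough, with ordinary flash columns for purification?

Mixtures like yours arise because the aldol addition creates two stereocentres, both of which disappear on elimination. How the mixture formed can still matter. When a complex ethyl ketone is enolized with LiTMP above −30 °C, about a quarter of the final enone can be Z, which costs material and requires an isomer separation. Your thermocouple never read above −51 °C, so you need no such allowance.

Use the ordinary estimate of 60–65% over the three reactions. From 2.0 mmol, that is about 1.2–1.3 mmol, with excellent E selectivity expected, so your target should be covered.

1. Acetylate the combined adducts in THF with 4 equivalents of acetic anhydride and 5 of DMAP for 30 minutes at 0 °C. Add pH 7 buffer, work up and purify.
2. Leave the acetates with 35 equivalents of DBU in THF overnight at room temperature, then quench with the same buffer.
3. Take your usual crude NMR spectrum, looking for the E vinyl proton around δ 6.6, and run a normal flash column.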